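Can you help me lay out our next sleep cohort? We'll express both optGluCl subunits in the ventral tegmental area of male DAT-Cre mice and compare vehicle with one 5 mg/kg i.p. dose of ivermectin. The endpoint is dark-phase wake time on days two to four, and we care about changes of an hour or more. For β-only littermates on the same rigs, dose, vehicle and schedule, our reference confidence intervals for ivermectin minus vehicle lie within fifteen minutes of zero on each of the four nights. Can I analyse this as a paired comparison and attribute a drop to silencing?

Yes, the paired comparison is appropriate here.

It goes wrong when ivermectin moves sleep independently of the channel. That happens at 10 mg/kg, which makes male DAT-Cre mice without functional GluCl spend more time awake and less in NREM and REM. It is also unsafe to rely on controls followed for only 48 hours when the endpoint comes later.

Your reference intervals settle both points. They apply to littermates without a working channel, at your dose, in your assay and across every night you will analyse. They also exclude a drug effect anywhere near the hour you care about.

I would run the cohort as follows.

1. Inject both subunit viruses and implant the EEG/EMG electrodes. Allow your usual time for expression, recovery and habituation to the cables.
2. Record 24 hours of undisturbed baseline, and confirm that the signals can be scored reliably.
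3. Give vehicle at the circadian time in your established schedule, and record for four days.
4. Give ivermectin at 5 mg/kg in the same volume and at the same time of day, and record for another four. Keep lighting and husbandry alike in the two sessions.
5. Have wake, NREM and REM scored blind to treatment. For each mouse, average dark-phase wake time over days two to four in each session.
6. Verify expression and placement by histology, using exclusion criteria written before anyone sees the sleep scores.
7. Subtract each animal's vehicle value from its ivermectin value. Report the mean difference with its confidence interval and a paired test, treating the mouse as the unit of analysis.

With dosing at lights-on, expect less of the dark phase to be spent awake on those days. Include the littermate intervals in your report so that readers can see the basis for the design, and go ahead with attributing a drop of that size to silencing.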